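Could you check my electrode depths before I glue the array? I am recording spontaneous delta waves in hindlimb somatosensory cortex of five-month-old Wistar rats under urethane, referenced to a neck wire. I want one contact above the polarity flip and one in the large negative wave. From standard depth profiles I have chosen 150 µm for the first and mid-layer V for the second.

Keep those depths. Standard profiles mislead in rats aged 14–16 days, whose middle-layer synaptic currents are still immature. In those pups, delta reverses gradually at about 750–900 µm and is most negative in layer VI.

Your rats are five months old, so the adult landmarks apply. Expect an abrupt reversal near 400 µm and the largest negativity in layer V, which your two contacts bracket well. Build the array, measure insertion depth from the pia, and confirm that simultaneous waves are positive on the upper contact and negative on the lower.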